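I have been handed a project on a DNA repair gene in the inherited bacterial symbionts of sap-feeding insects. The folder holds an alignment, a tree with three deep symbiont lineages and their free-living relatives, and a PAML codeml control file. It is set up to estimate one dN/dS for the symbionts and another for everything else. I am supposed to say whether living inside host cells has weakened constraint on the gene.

One foreground ω has the same weakness as one K in RELAX: it forces three lineages to share an answer. A strongly constrained lineage could pull the estimate significantly below the background while another has lost constraint. What I need most is an estimate for each lineage.

First, I will verify premature stops and frameshifts and place them on the tree. Unshared mutations would suggest independent losses. Alignable pseudogenes stay in, with damaged codons masked. For copies too decayed to align, the mutations will have to be my evidence.

Second, I will fix the three groups now, even if every copy is intact. I will not subdivide them into a few short branches, which would leave little power.

Third, I will run the existing model and regard it as preliminary.

Fourth, I will make each lineage the foreground in turn, internal branches included. In codeml, unlabelled branches join the background, so the other symbionts need their own rate classes to keep my free-living reference clean. Each null model ties the focal ω to the reference ω. I will compare twice the log-likelihood difference with chi-square on one degree of freedom and correct for three tests.

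Fifth, I will compare directions. If all three shift the same way, I can quote the combined estimate. If they disagree, I will report them individually and repeat the combined fit without the apparent driver. A nonsignificant lineage settles nothing.

Finally, I will check the estimates against my mutation map. Tighter constraint alongside pseudogenes would send me back to the grouping and alignment. I will rerun with intact copies only, then apply the same groups to related repair genes to see whether any shift is gene-specific. Since higher ω can also reflect positive selection, I will cross-check with RELAX. Even confirmed relaxation would not prove that repair has stopped.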